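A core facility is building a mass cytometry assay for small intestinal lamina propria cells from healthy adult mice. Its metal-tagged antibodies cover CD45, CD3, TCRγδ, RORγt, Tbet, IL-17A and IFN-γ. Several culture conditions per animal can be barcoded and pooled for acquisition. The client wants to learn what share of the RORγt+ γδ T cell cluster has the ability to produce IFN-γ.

**How should the cells be treated before barcoding?**

They need 3 hours with mouse IL-23 (40 ng/mL) in complete medium at 37°C, without transport blockade. Next come 3.5 hours with added PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL), then a cold PBS wash and staining. PMA/ionomycin alone induces barely any IFN-γ here, and no detector can find protein that was never made.

**How would conventional IL-12 priming change the cluster?**

Its IL-17A+IFN-γ+ region would be sparser, while the IFN-γ-only region would look similar. The client would see too few responders, skewed toward single producers. Retention of the IL-23 receptor may explain this. Support for the difference is modest, so allocate one barcode to IL-12 at 20 ng/mL with identical timing.

**What should the facility deliver?**

It should compute 100 × IFN-γ+ cluster events / all live cluster events and subtract the value from a monensin-only barcode. The report should specify the stimulus, separate double from single producers, and show an unprimed PMA/ionomycin control.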